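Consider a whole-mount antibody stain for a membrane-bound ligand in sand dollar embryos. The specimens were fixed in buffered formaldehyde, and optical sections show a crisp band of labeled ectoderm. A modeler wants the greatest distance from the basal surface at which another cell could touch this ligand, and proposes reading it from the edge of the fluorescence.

Let ligand-bearing projections extend a distance L inward. Antibodies report only surviving structures, so measured reach approaches L if projections persist and zero otherwise. Cell bodies stain either way, so brightness cannot distinguish these outcomes.

For sea urchin Ephrin, these projections, called cytonemes, carry most signal and reach 15 µm, but ordinary formaldehyde and methanol lose them. Measuring L therefore requires stabilizing them during crosslinking: remove seawater and fix for 20 minutes with formaldehyde in PEM (PIPES, EGTA, magnesium). Sand dollars may differ, so first compare projections under both formaldehyde fixatives using phalloidin.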